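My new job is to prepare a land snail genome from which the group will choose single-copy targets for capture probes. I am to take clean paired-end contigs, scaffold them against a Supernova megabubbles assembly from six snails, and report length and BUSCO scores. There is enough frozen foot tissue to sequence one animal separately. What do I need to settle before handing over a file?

The guide is my main concern. A pooled megabubbles guide used with SSPACE-LongRead falsely duplicates most BUSCO genes in one weevil species, even starting from clean contigs. I don't know how large the effect would be in a snail, but false copies would make us throw away good probe targets.

So I'll request linked reads from the single animal, export with pseudohap2, and make one of the two files the reference itself. On one individual's reads, that export is much less duplicated than megabubbles and just as complete by BUSCO. Preferring one animal to a pool is advice that lacks a matched comparison, but I have the tissue and will follow it.

Next I must check that file, since in some species a pseudo-haplotype still has around a tenth of its BUSCOs duplicated. I'll run BUSCO, map the reads back to find regions at half the usual depth, and set total length against a k-mer estimate from the same snail. If those suggest leftover alleles, I'll run Purge Haplotigs and redo all three.

The group may still want longer scaffolds. I can't assume any guide is safe, even a pseudo-haplotype, so I'll compare duplication and length across both inputs and the output, dropping scaffolds under 250 bp from the tally. Low duplication and a length near the estimate mean I keep the output.

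Failing that, I'll map reads to an assembly with each suspect gene present once. Depth around twice that of single-copy genes supports a true duplicate, which stays in the genome and off the probe list. Matching depth tells me the copy is false, though not how it arose. I won't accept a better BUSCO score from further scaffolding as a fix, because the surplus sequence can remain. If I find false copies, I'll hand over the checked pseudo-haplotype.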